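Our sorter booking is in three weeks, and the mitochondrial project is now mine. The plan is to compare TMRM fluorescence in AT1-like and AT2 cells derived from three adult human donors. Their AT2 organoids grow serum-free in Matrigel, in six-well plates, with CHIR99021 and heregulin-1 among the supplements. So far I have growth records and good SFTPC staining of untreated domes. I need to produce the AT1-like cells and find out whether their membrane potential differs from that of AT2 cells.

TMRM will report injury as readily as cell identity, so the condition of the cells at the sorter has to decide my medium. The familiar recipe removes CHIR99021 and growth factors while inhibiting LATS. Its staining is impressive, but adult organoids can end up shrunken, vacuolated and very hard to separate intact. I could mistake digestion damage for low AT1 potential.

AGER comes on without that withdrawal. My key decision is to leave the expansion medium complete and simply add the inhibitor.

1. After about ten days of growth, I add TRULI at 10 µM, a borrowed starting dose, keeping every normal supplement and inhibitor.
2. I refeed every two to three days for seven days. Darkening and some attachment to the plastic are expected.
3. I break up each well's domes in about 1 mL of TrypLE at 37°C, pipetting and looking every four minutes until most cells are single. This may take thirty minutes, against two to four for untreated organoids.
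4. I quench in 10 mL of cold wash medium and spin at 400 × g for five minutes, repeating the wash if gel remains.
5. I label surface AGER and an AT2 marker, rewarm the cells before loading TMRM, and gate on live singlets. An FCCP tube must show a clear fall in signal.

The culture will be mixed, which usefully gives me AT2 cells that went through the same digestion. Most AGER-positive cells will resemble an AT2-to-AT1 transitional state, and I will describe them that way.

The health benefit rests on appearance, growth and handling, with no measured viability gain, and the sort and dye assay need validating here. Before the booking, I will use spare domes to pick the dose and digestion time giving the most live AGER-positive singlets per dome. Intact domes stained for AGER and SFTPC will show whether digestion is losing cells or epitopes.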